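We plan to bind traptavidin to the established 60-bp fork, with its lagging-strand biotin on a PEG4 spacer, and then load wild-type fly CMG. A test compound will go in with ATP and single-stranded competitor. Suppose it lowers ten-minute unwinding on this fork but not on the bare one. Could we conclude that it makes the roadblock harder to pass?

Your yield reports getting onto the DNA as well as getting along it, and any such combined measure can hide competent enzymes that fail at entry. That matters if the obstacle interferes with entry. On a 50-bp fork with standard biotin-dT, pre-binding can halve unwinding, probably for that reason, which is why CMG is loaded first there.

You are using the 60-bp PEG4 fork, however, on which pre-binding doesn't inhibit unwinding. Whether the linker or the DNA deserves the credit is unclear, but you have both. Traptavidin on that spacer also addresses the spontaneous loss that streptavidin suffers from standard biotin-dT in duplex.

So yes, a reproducible drop would support impaired passage. Keep your order of addition, start with about 2.5 mM ATP and free biotin, and compare each fork with its own solvent control.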